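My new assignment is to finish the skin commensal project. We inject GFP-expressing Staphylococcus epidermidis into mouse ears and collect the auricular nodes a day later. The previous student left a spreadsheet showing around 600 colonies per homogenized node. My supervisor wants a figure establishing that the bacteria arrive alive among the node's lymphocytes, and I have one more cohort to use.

I should split the cohort between culture and counting bacteria by compartment across whole stained sections. The capsule and attached lymphatics alone could supply 600 colonies, even after trimming.

I will section untrimmed nodes at several depths, stain for B220, CD3 and nuclei, and image everything, margins included. For each mouse, I will tally intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Growth on plates plus bacteria within those zones supports live entry. If they all sit at the periphery, I can claim only drainage.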